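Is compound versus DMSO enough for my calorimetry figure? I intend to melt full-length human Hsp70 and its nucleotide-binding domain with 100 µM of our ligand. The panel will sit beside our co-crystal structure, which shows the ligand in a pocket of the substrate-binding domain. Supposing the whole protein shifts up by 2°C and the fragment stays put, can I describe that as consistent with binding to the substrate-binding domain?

Yes, that comparison is enough here.

This pattern causes trouble when it is the evidence used to locate a new site. The detergent CHAPS can raise the melting temperature of full-length Hsp70 by 1–2°C without moving the nucleotide-binding domain, so a small shift lost on truncation does not identify a pocket. Results on that differ between labs, and anyone mapping an unknown site should check CHAPS at their compound's concentration on each construct.

Your co-crystal structure has already located the site. The melts only need to show whether the ligand changes stability, and a matching detergent shift would not alter where the structure places it.

Run each protein in triplicate with ligand and with vehicle, keeping buffer, DMSO content, protein concentration and scan rate the same. Subtract each construct's mean vehicle melting temperature from its mean with ligand, and report the differences with their uncertainty. Cite the structure for the location, and if the shifts come out as you suppose, use the wording you propose.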